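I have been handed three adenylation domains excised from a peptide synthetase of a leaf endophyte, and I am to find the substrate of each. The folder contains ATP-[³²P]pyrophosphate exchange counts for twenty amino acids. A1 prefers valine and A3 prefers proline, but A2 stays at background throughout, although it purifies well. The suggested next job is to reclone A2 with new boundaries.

Before ordering primers, I should ask what those counts require. ATP becomes labelled only if adenylation reverses, so A2 could be working unseen. Hydroxylamine trapping needs just the forward step. I'll repeat the whole panel with ATP, magnesium and 150 mM hydroxylamine for 16 hours at 30 °C, add acidic ferric chloride, and read at 540 nm against no-enzyme blanks. My best hit above the no-amino-acid control then goes to intact MS on a construct with its phosphopantetheinylated carrier. I'll supply about two equivalents of amino acid and ATP, since excess might attach several residues.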